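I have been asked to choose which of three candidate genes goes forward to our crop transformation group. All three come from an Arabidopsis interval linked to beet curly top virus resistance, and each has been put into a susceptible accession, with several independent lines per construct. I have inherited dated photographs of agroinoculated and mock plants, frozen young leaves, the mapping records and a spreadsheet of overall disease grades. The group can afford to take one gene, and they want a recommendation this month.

My choice depends on recognizing which gene works, and the spreadsheet could hide that. One gene may supply only part of the donor's protection. It could cut virus tenfold and keep leaves green while they still curl, and the curling would then set the overall grade. I need to rescore before I rank anything.

First I'll check the mapping records. If progeny homozygous for the resistant locus were sicker than the donor, I should expect incomplete protection. Intermediate heterozygotes would suggest that dosage matters.

Next I'll have the photographs coded and score yellowing, curling and any other prominent symptom separately against each line's mocks. I'll use 1 for absent, 2 for faint, 3 for clear on at least two leaves, 4 for widespread and 5 for severe throughout. I must not add the scores or keep only the worst. I want dates near days 10, 14 and 28, depending on how the controls progressed, since early differences can fade.

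For each symptom, I'll compare each line with susceptible controls, ideally empty-vector lines, using Mann–Whitney tests corrected for multiple comparisons. Ten plants per line can reveal a large effect. The frozen leaves go to qPCR, and control load divided by line load gives me the fold reduction. Then I can see which symptoms follow it. Evidence for symptoms splitting this way is narrow, so I can't assume yellowing will be the responsive one.

A gene qualifies if independent lines reproducibly carry less virus and improve in at least one symptom. I'll report whatever persists as incomplete protection. Milder disease with unchanged load would suggest tolerance.

Before dropping a candidate, I'll check its splice isoform and protein accumulation. My recommendation stays provisional until a repeat with the deciding symptom named beforehand, including inoculation by bombardment in case the gene merely obstructs Agrobacterium.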